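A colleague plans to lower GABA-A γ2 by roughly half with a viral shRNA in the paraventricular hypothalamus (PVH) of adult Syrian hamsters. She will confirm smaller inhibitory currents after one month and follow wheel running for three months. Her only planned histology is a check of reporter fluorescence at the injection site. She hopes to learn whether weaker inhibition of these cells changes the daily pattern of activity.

The plan needs evidence that the neurons last as long as the experiment. Removing γ2 from the adult mouse PVH also gives smaller currents at one month, yet the cells are undergoing apoptosis by two months and tissue is lost by three. That outcome is established for deletion in mice. A partial knockdown in hamsters may behave differently, but cannot be presumed harmless.

Neither proposed check would settle the matter, since both electrodes and reporter fluorescence pick out cells that remain. The starting point is to add animals for histology at one month and to process the runners at three. At both times, she should stain for cleaved caspase-3 and count Nissl-stained neurons against hamsters injected with a scrambled shRNA. The counts will reveal earlier losses that a final caspase stain could miss.

If she later asks whether inhibition must be rhythmic, adult replacement with constitutive γ2 is the design to adapt from mice. For now, I recommend proceeding with the added histology and claiming a signaling effect only with normal counts and no caspase increase.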